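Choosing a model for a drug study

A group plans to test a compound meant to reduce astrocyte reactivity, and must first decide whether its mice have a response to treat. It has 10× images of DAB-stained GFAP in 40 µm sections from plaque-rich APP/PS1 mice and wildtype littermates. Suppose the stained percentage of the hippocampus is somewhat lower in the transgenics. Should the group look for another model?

The usual approach equates low overall coverage with no gliosis, but a total can conceal opposite local changes. In plaque-rich mice, it can drop below wildtype while large GFAP-positive clusters expand. Laboratories differ on this result, so the group should test its own images before rejecting the model.

Working blind on sections stained together, apply one threshold to all 8-bit images and record the positive percentage. Then remove objects under 1400 µm² from that mask and measure again to obtain clustered coverage. Report both values per animal for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.

Repeat with three nearby thresholds and with the cutoff halved and doubled. If the direction changes, inspect the masks and try correcting the segmentation first. If neither measure differs, confirm plaque burden and sample size before ruling out gliosis.

If clustered coverage is consistently higher, there is evidence of focal astrogliosis to treat. In that case, keep the model and make both measures outcomes of the drug study.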